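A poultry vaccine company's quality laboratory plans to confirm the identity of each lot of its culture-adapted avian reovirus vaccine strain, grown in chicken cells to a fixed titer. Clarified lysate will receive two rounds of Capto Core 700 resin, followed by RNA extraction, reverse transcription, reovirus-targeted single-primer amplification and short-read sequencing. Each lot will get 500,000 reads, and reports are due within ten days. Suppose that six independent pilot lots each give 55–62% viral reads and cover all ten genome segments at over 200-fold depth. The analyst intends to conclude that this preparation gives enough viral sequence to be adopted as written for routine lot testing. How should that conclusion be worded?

The first thing to check is whether the read budget leaves room for an ordinary bad day. At the lowest pilot value, 500,000 reads yield 275,000 viral reads. For a genome of about 23.5 kilobases and reads of 100 to 150 bases, that is a mean depth above 1,000-fold. Single-primer amplification can cover segments unevenly, but your pilots would have measured that directly, and all ten exceed 200-fold, far more than a consensus sequence needs.

Next is whether the pilots represent routine material. Host RNA carryover and resin performance could vary considerably across field isolates of differing titer. You are testing one culture-adapted strain, grown in the same cell system to a fixed titer, and six independent lots falling within seven percentage points show that the remaining variation is small. Even a lot with half the usual viral fraction should retain ample depth. Any virus lost during the two resin passes is already reflected in these results.

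Amplification errors and duplicate reads would matter if you were quantifying rare variants, and targeted priming would matter if you were screening for adventitious agents. Your claim concerns having enough sequence to identify a known strain, so neither undermines it. The remaining nonviral reads cost little, and further depletion would add handling without improving the identity call. Preparation, sequencing and analysis take several days, which fits your reporting window.

I am confident you can adopt the preparation as written. Word the conclusion: "In six independent lots, the preparation yielded 55–62% viral reads and covered all ten genome segments at over 200-fold depth with 500,000 reads per lot. It provides sufficient viral sequence for routine identity testing of this vaccine strain and is adopted without modification."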